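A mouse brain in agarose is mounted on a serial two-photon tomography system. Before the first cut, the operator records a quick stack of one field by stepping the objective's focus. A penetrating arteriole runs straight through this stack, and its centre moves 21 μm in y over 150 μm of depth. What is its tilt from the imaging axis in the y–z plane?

Recorded displacement is true displacement plus any change in plane offset, so Δy = Δz tan θ + Δd. Hence θ = arctan[(Δy − Δd)/Δz].

In stacks built by repeated cutting, Δd can accumulate and mimic tilt, probably through the blade's push, with separate stitching adding further offsets. Measuring it then requires an independent reference, such as embedded spherical beads.

These planes came from one field before any cut, so neither source applies. Set Δd = 0 and use the ordinary slope: θ = arctan(21/150), or about 8°.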